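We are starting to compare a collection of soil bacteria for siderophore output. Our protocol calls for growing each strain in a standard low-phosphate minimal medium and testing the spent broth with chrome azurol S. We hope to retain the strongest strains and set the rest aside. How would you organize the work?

Split each strain between a glucose culture and a succinate culture from the outset, and include another substrate if resources allow. Either compound alone can make a strong producer appear inactive, so rank on whichever gives that strain the most, and reject nothing on one substrate. Also compare your medium with a full-phosphate version on a handful of strains, as the reduced recipe can more than halve production. If full strength wins, handle its interference at the assay stage by diluting both broth and medium blank fivefold in water.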